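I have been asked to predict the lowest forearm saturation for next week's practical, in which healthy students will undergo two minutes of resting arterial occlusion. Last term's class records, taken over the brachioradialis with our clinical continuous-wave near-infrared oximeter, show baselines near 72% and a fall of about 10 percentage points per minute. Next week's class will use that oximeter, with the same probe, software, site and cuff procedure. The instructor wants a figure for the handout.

Can I carry this slope over? That would be risky if it came from another kind of instrument, because sampled volume and algorithm shape the rate. A continuous-wave slope can be more than twice what a time-domain system shows on a resting forearm.

Here, though, the records come from the very device and setup we will use, in similar people. They are the right reference, and I can extrapolate as usual. Baseline minus rate times duration gives 72 − 10 × 2 = 52%. I will put "about 50%, varying between individuals" on the handout.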